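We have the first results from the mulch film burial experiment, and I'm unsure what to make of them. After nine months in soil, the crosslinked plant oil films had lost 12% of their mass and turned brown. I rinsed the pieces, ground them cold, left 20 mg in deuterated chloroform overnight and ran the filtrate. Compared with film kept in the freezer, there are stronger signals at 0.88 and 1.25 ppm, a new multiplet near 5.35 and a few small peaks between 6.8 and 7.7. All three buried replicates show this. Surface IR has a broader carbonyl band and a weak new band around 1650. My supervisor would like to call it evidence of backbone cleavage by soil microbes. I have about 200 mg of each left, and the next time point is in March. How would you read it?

My best bet is that the films picked up material from the soil. Cleavage is possible, but these data don't establish it. I'd consider three contributions:

1. Soil and biofilm residues fit best. Lipids give 0.88, 1.25 and 5.35 ppm, while protein or water absorbs near 1650. The aromatics could be soil-derived, though check for chloroform satellites.
2. Abiotic hydrolysis or oxidation could release similar fatty chains, broaden the carbonyl and cause browning. Leaching of uncrosslinked oil could also explain the mass loss.
3. Microbial ester cleavage would look much the same, and your extract only shows the soluble fraction.

The quickest check is to extract soil from the site, away from the films, identically. Matching peaks would support contamination, although their absence wouldn't exclude biofilm. Also compare IR of a dried, freshly cut interior with the surface.

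Then exhaustively extract about 50 mg of each replicate and the freezer control, and weigh the dried residues. A lower gel fraction, plus mono- or diglycerides and free acids in the extract, would support network cleavage. Freeze the rest.

For March, start spare film in sterile and live soil now, for equal exposures. Carbon dioxide evolution against a soil blank would be stronger evidence still. Meanwhile, I'd report "12% mass loss with chemical changes after burial".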